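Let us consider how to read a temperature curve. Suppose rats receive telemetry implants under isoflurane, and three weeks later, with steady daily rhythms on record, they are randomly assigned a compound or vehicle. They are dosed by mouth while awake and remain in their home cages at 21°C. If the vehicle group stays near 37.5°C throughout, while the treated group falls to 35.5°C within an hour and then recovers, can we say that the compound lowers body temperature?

Yes, we can. A fall of this size and speed would deserve a second look if the rats had just come round from an operation. After isoflurane surgery, rats in unwarmed cages can cool by 2–3°C in about an hour, even when all they received was vehicle. In that setting we would provide a warm zone and follow temperature from waking.

But look at the dates. These animals had their surgery three weeks before dosing, their daily rhythms are steady, and nobody anesthetized them on the test day. They are not in the hours of recovery when that dip occurs. The controls agree, because they had the same handling in the same room and stayed at a normal temperature.

So we do the ordinary analysis. We take each rat's change from its own baseline, compare the groups over time, and give the difference with its confidence interval. We need no heated cages to interpret it. We conclude that this dose temporarily lowers core temperature by about 2°C in rats housed at 21°C.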